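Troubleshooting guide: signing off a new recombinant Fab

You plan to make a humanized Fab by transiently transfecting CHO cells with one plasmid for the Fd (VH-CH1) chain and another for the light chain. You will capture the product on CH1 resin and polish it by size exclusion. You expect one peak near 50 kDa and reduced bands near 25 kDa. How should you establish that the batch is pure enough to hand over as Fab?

Establish which chains are paired. In transient CHO culture, certain humanized heavy chains are secreted as stable, disulfide-linked homodimers despite co-transfected light chain. The Fd homodimer binds CH1 resin, weighs about 50 kDa, reduces to 25 kDa chains and melts within the Fab range. Most antibodies give no appreciable dimer, but your planned checks cannot show whether yours is an exception.

1. Calculate the masses of both mature chains, with tags and without signal peptides.
2. Calculate two targets, Fd plus light chain and twice Fd. Subtract about 2 Da for each disulfide bond.
3. Run intact LC-MS without reducing the sample, since reduction destroys the evidence of pairing.
4. Deconvolute over a range covering both targets. Fd–light alone supports Fab, within the detection limit. An Fd–Fd peak shows homodimer, although its intensity does not give the exact share.
5. If dimer is present, first try transfecting five moles of light-chain DNA per mole of Fd DNA. In full-length IgG, this mix can make a few percent dimer undetectable, at some cost in yield. It may not clear higher levels or suit production.
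6. If dimer remains and the sequence can change, consider a single substitution at the dimer interface in heavy-chain CDR2 or CDR3. In IgG, this cuts dimer roughly sevenfold or more but leaves some. Recheck binding, which can weaken up to about fourfold.
7. Repeat the intact mass after either change, because success in IgG does not guarantee success in Fab.

Until the spectrum is available, label the batch "consistent with Fab, Fd homodimer or a mixture." Sign it off as Fab when the routine checks pass and Fd–light is the only pairing detected.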